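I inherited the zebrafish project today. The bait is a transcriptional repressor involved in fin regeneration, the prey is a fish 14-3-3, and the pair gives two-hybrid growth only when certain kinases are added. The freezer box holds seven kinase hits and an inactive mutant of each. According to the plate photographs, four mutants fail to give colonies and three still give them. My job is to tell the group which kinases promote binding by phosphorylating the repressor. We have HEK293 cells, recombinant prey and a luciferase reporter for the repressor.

I am tempted to cross off those three, but their colonies show only that catalysis is dispensable in yeast. A 14-3-3 binds many kinases, and one that also grips my repressor could link the pair well enough to switch on a sensitive reporter. It might phosphorylate the repressor too, and the plate would look the same. Keeping those three is my most important decision.

First, I will repeat the yeast tests with dead-kinase and empty-prey controls, dropping only hits that fail to repeat or grow without prey. Wherever the mutant works, I will write "activity not required in yeast; phosphorylation undetermined".

Second, I will check both forms of each kinase for prey binding by co-immunoprecipitation. Binding would make a bridge plausible while leaving phosphorylation open.

Third, every surviving hit goes into HEK293 cells. I will express the repressor with active kinase, dead kinase or empty vector, confirm similar expression, immunoprecipitate the repressor, and divide its phosphoprotein stain signal by its total protein signal. Hits that needed activity in yeast get this test too, since that behavior may not carry over.

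Fourth, I will incubate equivalent lysates with immobilized prey and calculate bound repressor over input.

Fifth, I will advance kinases whose active form beats both controls on both measures by more than replicate variation. I will call negatives "not detected", because the stain can miss one new phosphate among many.

Sixth, I will titrate active and dead kinase in the luciferase assay, beginning with candidates that needed activity in yeast and do not bind prey, as they are simplest to interpret.

I cannot say how often yeast misleads, because the evidence is thin, so I will tabulate the two systems side by side. Even then, overexpression gives me only candidates. Naming the site takes a non-phosphorylatable repressor, showing direct action takes purified proteins, and claiming a role in fins takes perturbing the fish's own kinase.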